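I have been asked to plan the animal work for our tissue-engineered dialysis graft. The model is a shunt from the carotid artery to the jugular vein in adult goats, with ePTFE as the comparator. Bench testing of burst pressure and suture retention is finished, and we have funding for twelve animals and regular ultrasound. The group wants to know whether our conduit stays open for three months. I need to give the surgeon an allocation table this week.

The usual approach would put our graft on one side of each neck and ePTFE on the other, but that endangers both of the main veins draining the head. Either material can provoke stenosis near the venous anastomosis. If both jugulars narrow and collaterals cannot compensate, a goat can develop brain edema and need euthanasia within about four weeks. I would rather give up the pairing.

1. I will implant one graft per goat and preserve the opposite jugular. This choice matters most. That side stays untouched unless we need a sham operation.
2. I will randomize material and side, giving six goats per material, three left and three right. That supports feasibility, and a patency comparison would need more animals.
3. If bilateral surgery proves unavoidable, we will agree on neurological humane endpoints and follow a small first cohort beyond week four. To finish with n goats, I will enroll n/(1 − p), provisionally setting the loss fraction p at one third and revising it as we go.
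4. We will scan the graft and both jugulars weekly. Narrowing on both sides threatens the brain, so it means prompt veterinary review and closer checks, even with good flow in a bright animal. Head swelling, dullness, head pressing, ataxia, blindness and seizures are emergencies.
5. We will section the venous anastomosis and outflow vein before blaming thrombosis, since neointimal hyperplasia can close a graft without clot. After any early death, we will examine the brain.
6. I will recalculate patency using every implanted graft, because dropping goats lost to stenosis inflates it.

The evidence is thin and results differ between labs, so this may not hold here. These are reasoned precautions, and the grafted vein can still narrow. I will check the concern against our own scans and necropsies.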